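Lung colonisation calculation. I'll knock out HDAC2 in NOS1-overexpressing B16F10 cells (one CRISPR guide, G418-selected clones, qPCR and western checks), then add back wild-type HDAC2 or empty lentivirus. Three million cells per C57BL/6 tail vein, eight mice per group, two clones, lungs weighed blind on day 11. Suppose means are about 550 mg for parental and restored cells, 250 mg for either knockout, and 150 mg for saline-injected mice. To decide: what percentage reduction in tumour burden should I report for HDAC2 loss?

Lung weight includes normal tissue, so the saline value must be subtracted before burdens are compared. Parental and restored cells add 550 − 150 = 400 mg, whereas the knockouts add 250 − 150 = 100 mg. Comparing raw weights would give a 55% reduction, but that describes the whole organ and understates the change in tumour burden.

One concern is attribution. A single guide might also cut the related HDAC1 or HDAC3 genes, and selected clones can differ for unrelated reasons. To explain this result, such a change would have to occur in both clones and then be reversed by HDAC2 but not by empty virus. Restoring HDAC2 cannot repair an off-target mutation, so full rescue at roughly parental expression makes this unlikely. Compensatory changes in HDAC1 are more plausible, but they would be a consequence of HDAC2 loss and would probably soften its effect. They bear on mechanism without altering the calculation.

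A second concern is that excess weight includes blood and oedema as well as melanoma, particularly after so large an inoculum. If these scale with tumour mass, they cancel in the ratio. Even if 50 mg of the parental excess were fluid and none of the knockout excess were, the reduction would only move to about 71%. Weight is therefore a reasonable proxy for a difference this large.

The figure to report is about a 75% reduction in tumour burden, estimated as lung weight above saline controls on day 11, from (400 − 100)/400. Give the raw weights alongside it, show each clone with its empty-vector and restored counterparts, and include the uncertainty of the saline mean in the confidence interval. The figure describes the combined outcome of seeding and growth after intravenous injection in this NOS1-overexpressing line.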